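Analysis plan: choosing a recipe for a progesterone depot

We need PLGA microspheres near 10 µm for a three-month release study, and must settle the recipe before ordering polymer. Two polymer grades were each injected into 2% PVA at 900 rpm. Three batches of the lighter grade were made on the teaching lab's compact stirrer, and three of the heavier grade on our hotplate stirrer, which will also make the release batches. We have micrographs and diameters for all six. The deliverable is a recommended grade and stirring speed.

The recommendation depends on the size each grade gives on the hotplate, and the present data give that for only one grade. Grade and stirrer changed together, so their effects cannot be separated. Stirring breaks up the droplets, and two models at the same setting can give mean diameters about a third apart. Picking whichever grade now lies nearer 10 µm could commit us to three months of work on particles of the wrong size.

1. We will record the stirrer for every batch and label the existing comparison as one in which both factors changed.
2. We will make three independent batches of each grade on the stirrer it has not yet been run on, keeping the vessel, bar, needle and bath volume fixed. This step matters most. If polymer is scarce, the lighter grade on the hotplate comes first.
3. We will make these batches even if the existing replicates agree closely, since batches from one instrument share its bias. Nor will we skip them because a 1/rpm calculation demands an unlikely speed error. The setting does not measure the agitation delivered.
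4. We will measure at least 200 particles per batch, inspect their shape, and calculate one mean per batch.
5. With batches as replicates, we will fit log(mean diameter) = grade + stirrer + grade × stirrer. We will check that the grade effect appears within each stirrer, and report separate diameter ratios if it differs.
6. We will choose the grade from the hotplate results and estimate its speed as 900 rpm × (mean diameter / 10 µm). This scaling is rough, so three hotplate batches will confirm the size before we order.

We will not convert sizes between instruments with an assumed factor. Evidence on stirrer bias is thin, and its direction and magnitude must be measured at our own speed and viscosity. Any later hardware change will require three fresh batches of the chosen recipe.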